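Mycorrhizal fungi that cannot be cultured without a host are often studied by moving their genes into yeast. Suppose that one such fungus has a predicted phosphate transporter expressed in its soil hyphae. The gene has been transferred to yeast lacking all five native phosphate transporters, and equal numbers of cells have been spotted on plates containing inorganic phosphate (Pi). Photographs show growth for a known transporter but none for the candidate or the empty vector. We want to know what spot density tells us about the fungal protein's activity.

Consider a simplified model in which phosphorus limits growth. If making a cell requires an amount Q and each cell imports Pi at rate v, the population follows N = N₀ exp(vt/Q). A spot becomes visible only after enough doublings. When v is small, that may not happen during the experiment, so weak uptake and zero uptake look alike.

Now supply phosphorus by an independent route at rate g. The empty vector reaches N₀ exp(gt/Q), while the candidate reaches N₀ exp((g + v)t/Q). The shared supply can lift both into the visible range, where their difference can be seen. In this mutant, 1 mM glycerol-3-phosphate (G3P) provides that supply. The procedure follows from the model.

1. To test with and without g, pour 0, 0.1, 1 and 10 mM KH₂PO₄, each with and without 1 mM G3P. Add the G3P filter-sterilized after cooling to limit hydrolysis.
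2. To hold everything else constant, balance potassium with KCl and use phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Use a glucose-active promoter, and omit galactose so that any inducible PHO84 stays off.
3. To equalize starting cells, pregrow selectively with 1 mM G3P to an OD₆₀₀ of 1, wash, and remove phosphorus for four hours. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5.
4. To isolate v, compare with the empty-vector mutant on the same plate, beside known-transporter and wild-type controls. Incubate at 28°C for about three days with G3P and up to six without.

Since v vanishes without Pi, an advantage that remains equal on G3P alone does not establish transport. A Pi-dependent advantage seen only with G3P suggests weak activity, and rescue without G3P is stronger evidence.

The model is only a rationale, and few proteins have been tested this way. Check at least three biological replicates in liquid with 1 mM of each source, looking for better growth over about 28 hours and more phosphorus per dry mass in washed cells at an OD₆₀₀ of 1. Measuring v directly takes radiolabeled Pi.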